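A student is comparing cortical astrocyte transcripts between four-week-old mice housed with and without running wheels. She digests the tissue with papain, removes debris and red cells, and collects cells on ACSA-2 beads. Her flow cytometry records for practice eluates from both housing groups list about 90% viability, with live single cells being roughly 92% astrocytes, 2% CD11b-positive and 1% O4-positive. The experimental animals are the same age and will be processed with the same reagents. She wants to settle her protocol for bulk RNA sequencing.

**1. Direct ACSA-2 selection is the standard approach. When does it give a misleading sample?**

It misleads when O4-positive oligodendrocyte-lineage cells are captured too, probably because some display ATP1B2, the antigen that ACSA-2 recognizes. In juvenile mouse forebrain they can make up about a third of the eluate despite debris removal, leaving only around 60% astrocytes. Taking them out with anti-O4 beads before ACSA-2 labelling can then bring purity to roughly 85%. These estimates are thinly supported, so staining one's own eluate should decide the matter.

**2. Does this student need to change her approach?**

She does not. Only about 1% of her live cells are O4-positive in either housing group, which is already below the 5–10% that would be tolerated after depletion. An additional separation would take time and risk losing astrocytes while removing almost nothing. Her practice runs match the planned age, region and reagents, so she should continue with direct selection.

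**3. How should she carry out the preparation?**

She should confirm the amounts against her datasheet, use cold PBS containing 0.5% BSA, incubate at 2–8°C, and run each spin at 300 × g for 10 minutes.

After dissociation and removal of debris and red cells, she blocks Fc receptors for 10 minutes. She labels up to ten million cells for 15 minutes with 10 µL ACSA-2 beads in a total of 100 µL, then washes, spins and resuspends them in 500 µL. She loads a rinsed MS column on the magnet, washes three times with 500 µL, and elutes in 1 mL away from the magnet. She repeats the separation on a new column.

Finally, she saves an aliquot for her usual flow panel, then pellets and lyses the remainder. Any myelin or microglial hits still count as possible carry-over until in situ hybridization places them in astrocytes.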